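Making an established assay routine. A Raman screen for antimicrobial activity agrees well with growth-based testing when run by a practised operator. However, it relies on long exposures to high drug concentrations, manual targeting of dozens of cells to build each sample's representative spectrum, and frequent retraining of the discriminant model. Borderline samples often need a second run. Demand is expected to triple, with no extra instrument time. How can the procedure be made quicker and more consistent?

I would shorten acquisition first by classifying fewer cells individually. Near the MIC, susceptible E. coli cells can shift in opposite spectral directions, cancelling in averages and confusing linear discriminants. Subtract the same-day, same-strain untreated mean from each cell, classify with a radial-kernel support vector machine trained on untreated versus inhibited cells, and take a majority vote. Start with 5 to 11 treated cells and as many controls.

The benefit may vary by drug and organism, so compare against averaging on held-out days. Where averaging suffices, dry washed, concentrated cells as dense spots on a multiwell slide and automatically collect about 10 spectra per spot with autofocus.

Next, test exposures of 30, 60 and 120 minutes at 1, 2 and 4 times the reference strain's MIC, and adopt the shortest, mildest reliable condition.

Frequent retraining usually reflects drift, so standardise inoculum, growth phase and drying, and calibrate daily. Train across several days and operators, then lock the model and monitor it with susceptible and resistant controls.

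Prepare spare spots so borderline samples need only extra spectra, and revalidate against broth microdilution before switching.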